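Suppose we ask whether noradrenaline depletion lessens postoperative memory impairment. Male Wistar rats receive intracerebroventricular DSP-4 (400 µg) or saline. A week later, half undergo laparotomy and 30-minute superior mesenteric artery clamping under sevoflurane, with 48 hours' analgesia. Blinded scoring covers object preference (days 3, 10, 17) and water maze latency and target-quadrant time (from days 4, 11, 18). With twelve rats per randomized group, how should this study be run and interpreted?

Water maze latency depends on swimming speed as well as memory, and testing begins only four days after abdominal surgery. Could sluggishness from surgery or DSP-4 pass for forgetting? It could lengthen early latencies, but object preference and target-quadrant time measure how a rat divides its time. A slower rat that remembers still favours the novel object and the correct quadrant. Distorting both would require it to barely explore or swim, which is unlikely in recovered animals and would be evident in the recordings.

Run the four groups as planned, with healed wounds before swimming, fresh objects and a new platform position each round. Report swim speed and total exploration routinely, and confirm noradrenaline depletion in tissue afterwards.

Analyse with a mixed model for surgery, DSP-4 and time, treating the rat as the unit. The key test is the surgery-by-DSP-4 interaction. If surgery reduces object preference and quadrant time in saline rats, but less so in depleted rats whose unoperated counterparts perform normally, conclude that DSP-4 depletion lessens postoperative memory impairment.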